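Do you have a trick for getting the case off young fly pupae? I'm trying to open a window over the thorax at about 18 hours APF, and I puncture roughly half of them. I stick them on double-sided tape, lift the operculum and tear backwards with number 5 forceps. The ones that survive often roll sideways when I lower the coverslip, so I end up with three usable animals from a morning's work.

Try lifting small pieces of case outwards, working along the side of the thorax. Tearing straight back tends to drive the lower forceps tip into the animal, which is very soft at 18 hours.

For the dissection, I'd do the following:

- Clean the pupae with a damp brush, dry them fully, and leave them on the tape, dorsal side up, for 10 to 15 minutes. A dry case sticks better and cracks more cleanly.
- Remove the operculum and start in the gap in front of the head. Keep the forceps almost parallel to the slide, grip only the rim, and pull away from the body.
- Stop just behind the thorax, leaving the abdominal and ventral case as a cradle.
- Check your tips for hooks. If you still puncture them, try slightly blunted forceps, or snip along the side with fine spring scissors.

The rolling probably means the coverslip is pressing on the pupa or sliding as it lands, so give it some support:

- Put a spacer on each side, about as tall as the pupa. Start with stacks of four or five coverslips glued with nail varnish, adjusting until the top one just touches the notum.
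- Smear a very thin film of halocarbon oil on the coverslip, keeping it off the spiracles.
- Rest one edge on a spacer and lower it slowly, stopping when you see a small contact patch. Dabs of vacuum grease let you adjust the height gently.

If they still roll, wedge them between strips of dental wax. On an inverted microscope, you can instead lay them window down on a glass-bottomed dish, held by a thin strip of tape across the abdominal case.

Mount about ten at once, add damp tissue nearby, and discard any that leak. Practise on spare pupae at 24 to 30 hours, which are more forgiving, and keep your imaged animals to check that they develop normally.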